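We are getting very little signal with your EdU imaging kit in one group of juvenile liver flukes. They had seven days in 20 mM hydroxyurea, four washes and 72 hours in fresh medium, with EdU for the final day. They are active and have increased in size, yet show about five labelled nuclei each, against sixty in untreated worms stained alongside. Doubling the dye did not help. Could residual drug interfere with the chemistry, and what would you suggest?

Residual hydroxyurea is very unlikely to affect the click chemistry after four washes, three days in fresh medium and fixation. Your untreated worms show that the reagents work, so the treated flukes most likely have very few cells in S phase. After a week at a dose this high, division can remain suppressed three days after washout even though the worms move and grow, perhaps through enlargement of existing cells. Whether the stem cells are dead or still arrested is uncertain.

Look first at the brightness of those five nuclei. If they match the controls, detection is fine and the low count is real. If they are faint, replication may still be slow, or, less likely, the treated worms are less permeable. Cutting a few and restaining will test this, and if new nuclei appear near the cut, extend permeabilisation for both groups.

For the next run, return to the standard dye concentration and give 24 hour EdU pulses ending at washout and three, seven and ten days later, with about ten worms and matched controls each time. Change the medium the day after washout to clear any remaining drug. Rising counts indicate delayed recovery, while flat counts suggest lasting depletion, which qPCR for nanos or histone H2B can support independently.

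If you need reversible arrest, try three or four days of exposure or compare 5, 10 and 20 mM, choosing the mildest treatment that suppresses labelling. Confirm that labelling returns after washout before relying on it, since milder treatments may not be reversible either.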